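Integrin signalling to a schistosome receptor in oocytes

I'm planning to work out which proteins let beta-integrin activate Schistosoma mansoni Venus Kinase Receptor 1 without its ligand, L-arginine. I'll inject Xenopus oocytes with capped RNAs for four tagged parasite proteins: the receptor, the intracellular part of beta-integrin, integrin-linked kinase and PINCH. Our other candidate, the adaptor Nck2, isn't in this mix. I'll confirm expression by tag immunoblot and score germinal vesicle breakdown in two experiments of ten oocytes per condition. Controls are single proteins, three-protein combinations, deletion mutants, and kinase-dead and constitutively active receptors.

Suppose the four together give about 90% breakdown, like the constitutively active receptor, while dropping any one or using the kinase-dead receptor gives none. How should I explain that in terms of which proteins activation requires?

I picture the oocyte in the hours after injection. It is translating four parasite RNAs into a cytoplasm already stocked with its own signalling proteins, including Nck-family adaptors. As the integrin tail, integrin-linked kinase and PINCH assemble, PINCH presents the LIM domain that normally recruits Nck2, which can in turn bind receptor tyrosine kinases. These modules are conserved, so the oocyte may supply the very bridge that was left out.

Could there be enough to matter? Binding across species might be weak, but the parasite proteins are overexpressed, they have hours to collect partners, and maturation is a switch driven by positive feedback. A modest amount of active receptor could therefore give 90% breakdown, matching the constitutively active receptor without matching its activity. I think substitution is quite plausible, and the controls wouldn't reveal it. Every dropout would still fail, and the tag blot cannot see frog Nck.

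Might the oocyte instead mature in response to injection or the RNA load? The kinase-dead condition gives it essentially the same experience and it stays arrested, so I can dismiss that.

I would conclude that, in oocytes, ligand-independent activation requires the beta-integrin tail, integrin-linked kinase and PINCH, and that the response depends on the receptor's kinase activity. I would not call the four sufficient on their own or Nck2 dispensable. Only added parasite Nck2 is unnecessary, and my leading explanation is that frog Nck takes its place. To test this, I would immunoprecipitate the tagged complex and probe with an antibody that recognises Xenopus Nck. I would then deplete or block the frog protein and try rescue with parasite Nck2, checking that the constitutively active receptor still triggers breakdown. Loss and rescue would establish the adaptor as a fifth required component.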